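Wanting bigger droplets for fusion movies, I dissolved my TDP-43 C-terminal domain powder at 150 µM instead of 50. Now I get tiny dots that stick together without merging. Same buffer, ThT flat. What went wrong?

Most likely you overshot. At 150 µM, this domain can condense as the powder dissolves and stall as tiny droplets that stick without merging, though they may still be liquid inside. Fusion is best in a narrow window, roughly 40 µM in low-salt phosphate at pH 6, which may shift with your construct and buffer. A flat ThT trace argues against amyloid, but gels and amorphous aggregates can give little signal.

Two other things could contribute, and both are quick to check:

- The powder may not have dissolved fully, leaving particles that seed clumps. Spin a fresh preparation before triggering droplets and look for a pellet or a shortfall in A280.
- Three times the powder brings three times any residual TFA, so the same buffer may no longer be at the same pH. Measure both the 50 and 150 µM samples. If they differ, correct the pH or desalt the protein.

Also dilute some of the bad sample to about 40 µM with the same buffer at the correct pH, and watch for several minutes. If larger, fusing droplets appear, the problem is reversible and less protein should fix it. If the dots persist, they have probably set or never dissolved, and you need fresh material.

For the next attempt, separate dissolving from droplet formation. Dissolve the powder in 6 M guanidine hydrochloride or 8 M urea, desalt into 20 mM MES at about pH 6.1 without salt, spin, and measure the concentration. Use it promptly, trying 10, 20, 40 and 80 µM and adding NaCl to 150 mM at the microscope. Choose by droplet size and fusion, since the cloudiest sample may not fuse. If droplets still stick, halve the salt. If additives are acceptable, 20 ng/µL yeast RNA can also promote fusion in low-salt buffer.

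To get bigger droplets, let more of them settle onto the same area. Put 50 to 100 µL in a sealed, PEG-passivated, glass-bottomed 384-well plate, where the depth supplies more material than a thin slide chamber and the coating limits pinning. Start recording just above the glass straight away, at around 10 frames per second, because young droplets fuse best. If you need movies soon, simply use your original recipe at 40 to 50 µM in that deeper well.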